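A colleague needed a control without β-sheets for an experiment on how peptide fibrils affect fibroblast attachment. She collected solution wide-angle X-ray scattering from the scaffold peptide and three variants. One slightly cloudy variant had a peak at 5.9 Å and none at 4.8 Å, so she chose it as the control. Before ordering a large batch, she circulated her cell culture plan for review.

Measure that variant's amide I infrared spectrum before ordering, using a matched sample in D₂O with trifluoroacetate removed. A strong, narrow band near 1620 cm⁻¹ disqualifies it as the control, and cryo-electron microscopy can confirm fibrils. Differently packed β-sheet fibrils can lack the 4.8 Å reflection altogether. Her 5.9 Å peak may be the distance between stacked sheets, even though 8–12 Å is more familiar. As planned, she risks comparing two kinds of β-sheet fibril and wrongly concluding that the cells are indifferent to β-structure.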